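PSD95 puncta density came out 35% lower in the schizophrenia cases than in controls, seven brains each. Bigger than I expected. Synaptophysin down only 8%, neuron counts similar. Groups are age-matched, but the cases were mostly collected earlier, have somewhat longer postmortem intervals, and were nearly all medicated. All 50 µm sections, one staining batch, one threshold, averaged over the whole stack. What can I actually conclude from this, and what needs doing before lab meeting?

I can conclude that fewer PSD95 puncta are detected in the cases, but can't yet claim synapse loss. With synaptophysin nearly preserved, my first suspect is longer fixation masking PSD95 or limiting penetration, followed by postmortem degradation.

Before lab meeting, I should:

1. Plot density and intensity against depth for both markers. A gap that widens toward the middle suggests poor penetration.
2. Recount blind at a matched, evenly labeled depth, excluding lipofuscin and trying several thresholds, since one cutoff undercounts dimmer tissue.
3. Plot each brain against fixation time, postmortem interval and pH, and calculate the confidence interval using seven per group.

If the gap shrinks, I'll restain fixation-matched pairs with two or three 72-hour rounds of fresh primary at 4 °C, since one incubation can miss deep PSD95 in long-fixed brain. I'll then recheck the depth profiles and try stronger retrieval if needed. If the gap holds, I'll present it as preliminary, noting that this cohort can't separate medication from diagnosis.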